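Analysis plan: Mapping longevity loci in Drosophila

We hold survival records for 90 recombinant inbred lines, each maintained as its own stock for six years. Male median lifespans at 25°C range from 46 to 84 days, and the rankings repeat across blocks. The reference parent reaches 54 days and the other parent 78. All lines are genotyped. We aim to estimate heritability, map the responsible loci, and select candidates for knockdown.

Mapping will wait until the phenotypes are validated. A virus that persists within a stock produces repeatable differences that our model would count as genetic. Nora virus is widespread and easily missed, and could make a clean line appear 30–60% longer-lived than an infected equivalent. The reference parent's 54 days therefore cannot be assumed healthy.

Both parents and all lines will undergo RT-qPCR at a minimum age of three weeks, with positive and host reference controls. Any detection will trigger treatment of the whole panel, because the cost appears to vary by genotype and a single covariate would not remove it.

Embryos will receive 3% bleach for three minutes, followed by two distilled water rinses of one minute each. Bacteria will recolonize from fresh medium, without feces from untested flies. After at least two generations, lines that retest negative will enter three independent cohorts. They will be handled separately, with aged flies checked in every cohort.

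Heritability and mapping will use these new cohort medians. Because evidence on Nora's cost is correlational, we will attribute any recovery only to a removable agent.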